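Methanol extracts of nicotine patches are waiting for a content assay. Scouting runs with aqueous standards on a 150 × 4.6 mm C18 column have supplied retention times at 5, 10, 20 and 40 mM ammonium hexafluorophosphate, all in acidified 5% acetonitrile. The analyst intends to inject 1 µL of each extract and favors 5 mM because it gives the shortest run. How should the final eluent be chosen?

Each retention time gives k = (tR − t0)/t0, where t0 is the void time. Protonated nicotine owes most of its retention to the chaotropic counterion, with diminishing returns as salt concentration C rises. Over this range, fit k = a + b ln C.

Solving for the lowest adequate salt gives C = exp[(k − a)/b]. Yet that equation describes only where a peak appears. A real extract arrives as a pocket of methanol lacking counterion, which may upset the equilibrium holding the analyte. Whatever the mechanism, at 5 mM the peak can deform unpredictably between injections, although the pocket occupies less than 0.1% of the column's liquid.

Shape must therefore set the salt level. Fix C at about 20 mM, then recover speed with acetonitrile, using log k ≈ c − Sφ, where φ is organic fraction and c and S are fitted. Transfer extracts into mobile phase if practical. Should methanol and 5 mM both be compulsory, use 0.5 µL.

Support for these settings comes from one column brand, so compare widths, shoulders and tailing across about six repeats of the strongest patch extract.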